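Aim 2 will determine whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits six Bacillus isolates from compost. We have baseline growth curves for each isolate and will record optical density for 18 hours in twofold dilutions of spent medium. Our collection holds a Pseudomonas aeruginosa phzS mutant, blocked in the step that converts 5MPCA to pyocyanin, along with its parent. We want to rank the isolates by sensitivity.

Growth curves reflect whatever the producer leaves in its medium, and phzS mutants can leave almost no 5MPCA. We will therefore use E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. Cultures will grow overnight in LB at 30 °C, under plasmid selection to preserve yield, provided the isolates tolerate the antibiotic. Filtrates, including matched empty-vector controls, will receive 5 mM dithiothreitol immediately before use to increase activity. Because laboratories report mixed results, we will verify production by LC-MS. Inhibition will be attributed to 5MPCA together with its derivatives.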